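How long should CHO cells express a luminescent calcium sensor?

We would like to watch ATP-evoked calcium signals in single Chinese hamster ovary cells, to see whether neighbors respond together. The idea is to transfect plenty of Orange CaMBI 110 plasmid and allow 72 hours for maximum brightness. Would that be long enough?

Change the sensor to BRIC, starting with 40 µM diphenylterazine, the HeLa concentration. In HeLa cells and mouse neurons, overexpressing Orange CaMBI 110 produces fluorescent puncta, and cells carrying them are dim and don't respond, so longer expression can backfire. HeLa cells have them about 18 hours after receiving 3 µg of plasmid. BRIC gives stronger responses and no puncta in both cell types.

Whether CHO cells behave alike is unconfirmed, so check for diffuse fluorescence and an ATP response the morning after transfection. If you see both, record that day.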